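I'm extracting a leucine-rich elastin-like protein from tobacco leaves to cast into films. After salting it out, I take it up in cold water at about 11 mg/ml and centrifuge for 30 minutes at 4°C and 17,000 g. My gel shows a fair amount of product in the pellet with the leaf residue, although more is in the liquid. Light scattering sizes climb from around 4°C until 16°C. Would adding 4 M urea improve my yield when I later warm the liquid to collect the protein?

Your particles start growing at the same temperature as your spin, but do not finish for another twelve degrees. The protein is therefore only partly aggregated in the centrifuge, and half an hour probably gives those early aggregates time to settle. Try a much shorter run first. Urea at 4 M might reduce that pellet band, but it can suppress the transition to 50°C or beyond, leaving you nothing to collect on warming.

Begin by confirming both ends of the range at 11 mg/ml, scanning upward from 0°C in 2°C increments. Follow the trend without trusting the absolute diameters. A dilute sample can give a misleadingly high onset, and your eyes can miss early aggregates.

If any material has already received urea, recover it with as little ammonium sulfate as works, trying 0.4 M. Take up the drained pellet in about 7.5 ml of cold water per gram.

Next comes the deciding test. Give five equal portions 2, 5, 10, 20 or 30 minutes at your present settings, and check each with a thermometer afterward in case the rotor is heating them. Run every pellet beside its supernatant, measure the product bands, and scale for dilution and volume. Divide the pellet amount by the sum of both to get the fraction lost. Your batch should retain its starting mass multiplied by one minus that fraction.

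Use 2 minutes if that removes the contaminants, and otherwise the first time that does. As a rough guide, a very short spin could halve a loss of about a third. That guide comes from only one protein, and leaf residue may settle differently, so let your gel decide.

Finally, hold the cleared liquid at room temperature for 30 minutes and centrifuge for 20 minutes at 25°C. Dissolve that pellet cold, then check purity by gel and nucleic acid by A260/A280.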